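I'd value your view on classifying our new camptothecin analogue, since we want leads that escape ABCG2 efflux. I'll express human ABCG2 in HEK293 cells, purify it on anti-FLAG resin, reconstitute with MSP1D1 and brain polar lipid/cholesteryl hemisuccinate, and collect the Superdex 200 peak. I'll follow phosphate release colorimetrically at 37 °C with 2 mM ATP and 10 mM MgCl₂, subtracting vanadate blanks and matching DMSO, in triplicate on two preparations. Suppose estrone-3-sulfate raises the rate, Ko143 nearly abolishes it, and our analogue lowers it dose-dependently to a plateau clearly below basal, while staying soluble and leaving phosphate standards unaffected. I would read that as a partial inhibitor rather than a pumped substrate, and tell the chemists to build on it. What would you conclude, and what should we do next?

The decision depends on whether the analogue crosses the membrane, while our measurement is ATP hydrolysis. Let's ask how the chemists could end up with a heavily effluxed series even though every number here was correct.

Precipitation and interference with colour development are unlikely, since the compound stays soluble and leaves phosphate standards unchanged. Matched DMSO handles the solvent. A contaminating ATPase could survive vanadate subtraction, but near-complete inhibition by Ko143 ties the activity to ABCG2. Stimulation by estrone-3-sulfate also shows that the reconstituted protein responds to substrate. We can reasonably believe that the analogue slows ABCG2 turnover.

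The weak step is going from slower turnover to no transport. ABCG2 in cholesterol-like lipid surroundings hydrolyses ATP briskly without added drug, so basal is already a running pump. If a cycle carrying our analogue is slower than that basal cycle, adding compound lowers the rate until every transporter is occupied. We would then see a dose-dependent fall to a plateau, with the remaining activity actually pumping our drug. A partial inhibitor that never moves would give the same curve. Estrone-3-sulfate and Ko143 illustrate two extremes without classifying anything between them, and nanodiscs have no enclosed compartment in which transport could register. The ambiguity matters especially here, because the camptothecins topotecan and SN-38 are ABCG2 substrates.

I would conclude that the analogue probably interacts with ABCG2 and remains at substantial risk of being pumped. I am confident this assay cannot settle that question. Before advising the chemists, we should add one direct test: measure bidirectional flux across ABCG2-expressing and parental monolayers, with and without Ko143, using topotecan as the positive control. We should use low, nonsaturating concentrations and quantify total lactone plus carboxylate by LC-MS. Directional transport that Ko143 removes would identify a substrate. If it is absent despite measurable permeability and clear topotecan efflux, we have good grounds to build on the compound.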